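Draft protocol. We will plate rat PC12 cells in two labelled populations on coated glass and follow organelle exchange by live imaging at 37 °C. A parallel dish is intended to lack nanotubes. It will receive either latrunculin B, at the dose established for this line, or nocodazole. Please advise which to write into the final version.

Comments. This control removes a structure by attacking one of its components, which can fail if the structure can stand without that component. In Dictyostelium, latrunculin B actually increases nanotubes about 25-fold, possibly with microtubule support, so cytochalasin D is used there.

These, however, are PC12 cells, a classic mammalian example of actin-based nanotubes whose formation latrunculin B blocks. The drug is being used where it is known to work. Nocodazole targets microtubules, which these thin tubes ordinarily lack. Keep the first option.

1. Add latrunculin B at the established dose once the cells have attached.
2. Give the comparison dish equal DMSO.
3. Keep the drug present and score exchange in both dishes at the same times.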